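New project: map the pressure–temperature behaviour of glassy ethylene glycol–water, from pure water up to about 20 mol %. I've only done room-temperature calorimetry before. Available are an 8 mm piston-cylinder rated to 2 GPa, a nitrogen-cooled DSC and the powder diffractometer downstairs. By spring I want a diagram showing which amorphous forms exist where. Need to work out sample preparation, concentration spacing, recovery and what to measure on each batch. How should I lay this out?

I'd start with pure water, then 2, 5, 10, 15 and 20 mol %, adding points where behaviour changes. Dilute solutions crystallize even when plunged into nitrogen, so amorphize them under pressure. They will contain freeze-concentrated glass too; homogeneous samples need hyperquenching or cooling emulsions under pressure.

- Prepare solutions by mass and freeze about 500 mg identically each time in indium cups, which reduce friction.
- Compress at 77 K to 1.6 GPa (80 kN) at about 20 MPa/min, behind a shield, after confirming the cell's cryogenic rating. Subtract a blank. Pure ice should collapse near 1.1 GPa.
- Map transitions by logging displacement while warming at 3 K/min at 0.2, 0.5 and 1 GPa. This needs a heater and a sensor near the sample. Locate crystallization first, then stop below it on fresh samples.
- Cool to 77 K before unloading, and split each pellet under nitrogen for diffraction, DSC at 10 K/min and a reserve.
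- Mere relaxation can also give a step, halo shift and exotherm, so scan pressure-annealed samples just past the exotherm, anneal and rescan. A separate, lower glass transition in the first scan supports two forms, while the same large one in both suggests relaxation. This test is unsettled, so check for coexisting halos during warming.

Check now that both instruments allow cold loading, since unannealed high-density ice transforms near 115 K. With copper radiation, its halo lies near 30° 2θ, versus 24° for the low-density form.

Allow a month for water, two for the survey and the remainder for repeating boundaries. Label the diagram with preparation paths and rates, because these states depend on history.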